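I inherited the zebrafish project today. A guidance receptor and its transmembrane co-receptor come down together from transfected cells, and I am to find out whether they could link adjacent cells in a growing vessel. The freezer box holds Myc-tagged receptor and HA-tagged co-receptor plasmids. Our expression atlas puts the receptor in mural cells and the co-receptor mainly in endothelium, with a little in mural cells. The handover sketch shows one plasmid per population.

That little bit of mural expression matters. The receptor might capture endothelial co-receptor only when it already has some in its own membrane. Following the sketch could then give me a perfectly repeatable blank for a real complex.

I will keep the sketched mix, but add one in which receptor cells also receive V5-tagged co-receptor. The HA version stays exclusively in the neighbours. Both tags need to be cytoplasmic without covering binding motifs, and I should check my host line for its own co-receptor.

I will mix a day after transfection, co-culture for two days, precipitate Myc and blot for all three tags. My readout is HA over recovered Myc, at matched expression, because V5 could come from the same cell. It has to beat both empty-vector neighbours and separately grown populations pooled after lysis, and leaving out receptor must give a clean lane.

HA appearing only in the added mix would support my suspicion, though the V5 copy might merely be a bridge. Nobody knows how common this requirement is, so I need both mixes.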